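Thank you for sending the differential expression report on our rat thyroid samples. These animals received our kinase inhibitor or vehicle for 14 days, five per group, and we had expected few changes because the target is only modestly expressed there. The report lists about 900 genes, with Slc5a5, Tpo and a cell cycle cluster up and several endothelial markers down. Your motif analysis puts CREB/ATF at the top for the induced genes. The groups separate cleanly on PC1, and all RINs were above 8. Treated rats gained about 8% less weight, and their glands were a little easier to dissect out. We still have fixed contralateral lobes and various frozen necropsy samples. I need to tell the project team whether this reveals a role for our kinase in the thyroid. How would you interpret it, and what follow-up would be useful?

This looks most like increased TSH stimulation, which would explain Slc5a5, Tpo, proliferation and the CREB/ATF motif together. I'd tell the team: "The compound affects the thyroid, probably through compensatory TSH elevation. These data don't yet establish a local role for our kinase."

Given the endothelial decrease, my leading explanation is capillary regression from VEGFR inhibition, impairing hormone output. Faster hepatic T4 clearance, common in rats, comes next, then direct inhibition of hormone synthesis. Easier dissection is weak evidence, and eating less usually lowers TSH.

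I'd follow up in this order:

1. Measure TSH, T4 and T3 in frozen serum or plasma. High TSH with low or normal T4 supports compensation. Without blood, try pituitary Tshb.
2. Stain the fixed lobes with H&E, CD31 and Ki67. Look for follicular hypertrophy, colloid depletion and true capillary loss, since epithelial expansion alone dilutes endothelial transcripts.
3. Compare VEGFR2 potency with unbound drug exposure.
4. Check liver weights and Ugt1a1, Ugt1a6, Cyp2b1 and Cyp3a1 expression. If liver and vessels are normal, test TPO inhibition and iodide uptake.

If TSH is normal, a local effect becomes more plausible. The most useful next study would include physiological T4 replacement and a structurally unrelated inhibitor that spares VEGFR. Changes shared by both compounds that persist with TSH normalized are your best candidates for kinase function.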